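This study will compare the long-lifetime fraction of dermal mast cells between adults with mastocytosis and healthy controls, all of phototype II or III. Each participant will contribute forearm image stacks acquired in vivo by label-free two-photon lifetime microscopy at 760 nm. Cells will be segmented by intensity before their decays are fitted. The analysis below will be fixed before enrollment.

In living dermis, long-lifetime presumed mast cells are only about two-fifths as bright as short-lifetime ones, the reverse of their ranking in unsensitized culture. Intensity segmentation may therefore understate our endpoint. Evidence for this order in mastocytosis is sparse, so a pilot will cover both cohorts.

Candidates will include faint objects within collagen gaps. Two-exponential fits will give amplitude-weighted lifetimes, with initial classes above 1,000 ps and below 800 ps reviewed against the data. For each cohort, we will compare binned counts at matched depth and power and determine whether the dimmer class descends to the segmentation threshold or background.

Should it do so, we will test a reduced threshold or longer frames at constant, safe power, with longer frames subject to safety review. Because recovery of true mast cells is unproven, added objects must pass checks of size, shape, granularity and lifetime aimed at elastin and other immune cells.

Settings will stand if both cohorts show ample clearance. Failing that, both will use revised settings, and any change in fractions will be reported as setting-dependent.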